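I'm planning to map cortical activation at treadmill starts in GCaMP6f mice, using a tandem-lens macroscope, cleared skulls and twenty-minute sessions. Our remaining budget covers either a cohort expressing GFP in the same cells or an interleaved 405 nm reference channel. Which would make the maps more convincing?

Buy the mice. You are measuring through a pigment whose amount can change during the event, and any such change is read as signal. Bacteria that lighten a brown wood extract, for example, can seem not to grow, because lost colour cancels gained cloudiness.

Your pigment is haemoglobin. Less of it in the light path brightens the image, which you would score as activation. Through cleared skull, even mice without an indicator can show a quick rise at running onset, possibly from vessel constriction, followed by a slow fall.

Violet light is absorbed differently and reaches different depths, so that reference can miss the artifact. Give the GFP cohort identical surgery, imaging and analysis, match running speeds, and trust only responses clearly above theirs. Glass windows largely eliminate the quick rise, but you would still need GFP for the fall.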